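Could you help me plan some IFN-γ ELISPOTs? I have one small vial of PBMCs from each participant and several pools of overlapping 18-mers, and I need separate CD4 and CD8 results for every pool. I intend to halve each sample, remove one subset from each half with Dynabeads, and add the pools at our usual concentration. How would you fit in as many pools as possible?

You can double your wells by separating the whole vial once with anti-CD8 beads and plating both fractions. Bead-bound CD8 cells need no added antigen-presenting cells and give about as many spots as CD4-depleted PBMCs, so halving the sample wastes blood. Give them 3.3 µg/ml of each peptide, since low doses can miss their responses. Give the unbound fraction, your CD4 assay, 0.33 µg/ml. Capturing CD4 cells on beads or giving them the higher dose may each cost two-thirds of their spots. Those estimates are tentative, so check in known responders.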